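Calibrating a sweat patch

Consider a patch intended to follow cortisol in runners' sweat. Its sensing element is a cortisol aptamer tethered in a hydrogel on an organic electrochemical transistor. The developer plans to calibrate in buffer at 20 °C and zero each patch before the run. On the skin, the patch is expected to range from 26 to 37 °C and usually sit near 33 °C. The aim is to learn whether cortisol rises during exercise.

The calibration must first be shown to have the right sign at skin temperature. In buffer, a sensor of this type can answer cortisol with falling output near 20 °C, no change at about 25–30 °C, and rising output near 35 °C. Should the same occur in sweat, a rise in cortisol could be missed or reported as a fall. Zeroing offers no protection, as the response changes while the cortisol-free output stays similar.

The output moves opposite to the gel's capacitance. If temperature alters how the unbound aptamer folds, binding might compact the DNA layer in the cold and extend it in the warmth. The pattern differs between sequences, so each candidate needs its own measurements.

Begin by testing each aptamer at 18, 21, 25, 30, 35 and 37 °C. Note the direction of the response, and fit an individual dose-response curve at each temperature that yields one. Examine silent candidates by titration calorimetry before classing them as nonbinders, because solution binding can persist without an electrical signal.

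Next, move to sweat, using a cortisol-depleted pool. On a single patch, measure a blank, a mid-range addition and a near-saturating addition in triplicate at 20, 26, 33 and 37 °C. The mid-range addition reveals temperature-dependent affinity, which a saturating dose can mask. Run a nonbinding strand under the same conditions, and calculate

specific response = (dose − blank) for the aptamer − (dose − blank) for the nonbinding strand.

Retain the sign, since absolute values would hide a reversal. One calibration serves only when sign and size agree across all four temperatures at both doses.

If the patch meets that condition, calibrate it once in sweat. If it does not, regulating its temperature may rescue it without a change of aptamer. In that case, build the next prototype to hold a clearly responsive temperature, and calibrate it in sweat at that setting before giving it to runners.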